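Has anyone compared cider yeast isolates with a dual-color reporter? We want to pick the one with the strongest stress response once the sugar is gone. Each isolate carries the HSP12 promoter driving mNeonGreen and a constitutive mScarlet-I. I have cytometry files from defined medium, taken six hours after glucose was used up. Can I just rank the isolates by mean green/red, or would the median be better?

Either could end up ranking your isolates by intracellular pH. When glucose runs out, a subset of yeast cells can become strongly acidic. In those cells mNeonGreen dims while mScarlet-I stays bright, which you would not guess from their usually quoted pKa values. An isolate with more acidic cells would look less responsive even with identical HSP12 activity. The mean slides with that fraction, and the median can jump from one peak to the other.

Use HSP12-driven mScarlet-I without the red reference, and verify induction with a known stimulus such as mild heat shock. Exclude clumps and budding cells, then divide each cell's red height by its forward-scatter height. Do not keep mNeonGreen as the denominator, because acidic cells would then look strongly induced.

How much your particular isolates acidify is unknown, so put constitutive versions of both colors through the same fermentation in each background. Look for a split in green, and confirm that red follows scatter and gives a single normalized peak. These controls will also reveal baseline differences between isolates, since size only approximates general expression.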